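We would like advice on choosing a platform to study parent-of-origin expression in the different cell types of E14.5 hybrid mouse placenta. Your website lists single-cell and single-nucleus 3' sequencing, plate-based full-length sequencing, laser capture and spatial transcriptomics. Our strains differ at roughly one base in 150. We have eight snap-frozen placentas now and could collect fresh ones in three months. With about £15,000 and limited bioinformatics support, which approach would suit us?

I'd use single-nucleus 3' sequencing on your frozen placentas. Nuclei can be recovered from snap-frozen tissue and include syncytiotrophoblast, which whole-cell preparations largely lose. They also yield many intronic reads, and at your SNP density roughly half of 100-base reads should cover a variant.

Your budget should cover about four to six libraries, subject to a quote. Split these equally between reciprocal crosses, aiming for 5,000 to 8,000 nuclei each at around 40,000 read pairs per nucleus, with a 150-base cDNA read. If all eight placentas come from one direction, collect the reciprocal and freeze it identically, because you need both to separate parental from strain effects.

Trial the nuclear isolation on spare tissue first, and reserve about £3,000 for analysis. Ask for SNP-aware alignment, removal of maternal nuclei by genotype, and allele counts pooled by cell type within each placenta. Ambient RNA also needs checking, as decidual transcripts can mimic maternal expression.

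Plate-based full-length sequencing is better for isoforms or cell-to-cell variation in a few hundred sorted cells. Laser capture with bulk sequencing is the fallback if nuclei are poor, and is simpler to analyse, but resolves layers rather than cell types. It can also collect maternal cells bordering invasive trophoblast, whose specialised transcripts may escape correction against bulk decidua, so new maternal candidates would need confirming in purified fetal cells. I'd skip spatial transcriptomics, as its allele counts are usually too sparse.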